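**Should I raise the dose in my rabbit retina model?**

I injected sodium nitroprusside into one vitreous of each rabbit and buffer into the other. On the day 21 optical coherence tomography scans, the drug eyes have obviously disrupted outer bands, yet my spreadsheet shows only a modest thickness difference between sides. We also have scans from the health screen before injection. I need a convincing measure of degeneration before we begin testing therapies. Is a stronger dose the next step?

**Best answer:** Look at the buffer eyes first. In ground squirrels, nitroprusside injected on one side can damage the retina on both. Support for this is limited and may not carry over to rabbits, but your screening scans let you check.

Suppose the drug eye lost 30% of its thickness and the buffer eye lost 20%. Comparing sides would show 1 − 0.70/0.80, or just 12.5%.

Register each day 21 scan to that eye's screening scan and compute 1 − day 21 thickness/screening thickness at several outer retinal locations. Report the two sides separately, because subtracting the buffer eye's loss could remove real drug damage. Ask someone masked to treatment to count eyes with patchy band disruption.

Next, include rabbits given only buffer in both eyes, ideally randomized within your next cohort. Subtract their mean loss from that of the drug eyes, and separately from that of the opposite eyes, using the rabbit as your unit. Until then, state that your side-to-side difference may underestimate the injury. It does not justify a higher dose.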